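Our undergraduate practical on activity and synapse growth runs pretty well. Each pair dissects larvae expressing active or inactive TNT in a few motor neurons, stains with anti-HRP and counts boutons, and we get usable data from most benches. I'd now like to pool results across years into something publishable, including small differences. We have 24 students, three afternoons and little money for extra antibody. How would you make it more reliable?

The biggest gain is to have students count blind from saved images, since differences between counters can swamp a small effect. Code the larvae, give every pair all genotypes, and fix one driver-positive junction and segment, such as muscle 4 in A3 if your driver covers it.

Add the driver crossed to background-matched wild type as a third genotype. Inactive TNT may not be fully inert, which could hide a small difference, so check it against this baseline at your junction.

Use the afternoons for dissection, staining, then imaging and counting. Stain all three genotypes in one tube, marked by different cuts, which saves antibody and equalises staining. Have two students score each image and record muscle area, and keep ten reference images for yearly calibration.

Hold temperature, crowding and stage constant, and set exclusion rules beforehand. Analyse by larva, with year and bench as blocks. Two larvae per genotype per pair gives 24 each annually, so expect small differences to need several years. Keep older unblinded counts as pilot data.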